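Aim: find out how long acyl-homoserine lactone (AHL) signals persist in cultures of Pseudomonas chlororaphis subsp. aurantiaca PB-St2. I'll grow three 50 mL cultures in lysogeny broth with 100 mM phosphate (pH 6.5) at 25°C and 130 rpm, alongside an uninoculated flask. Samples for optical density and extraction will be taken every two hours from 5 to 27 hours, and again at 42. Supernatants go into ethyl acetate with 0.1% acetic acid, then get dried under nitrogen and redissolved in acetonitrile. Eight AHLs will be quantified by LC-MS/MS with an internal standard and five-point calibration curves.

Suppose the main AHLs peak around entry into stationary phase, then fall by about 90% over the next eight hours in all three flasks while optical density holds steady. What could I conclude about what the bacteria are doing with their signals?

A 90% fall in eight hours requires a half-life of about 2.4 hours or less, so stopping synthesis cannot explain it alone.

The main alternative to biological removal is spontaneous lactone opening, since growth makes lysogeny broth alkaline. That rate at 25°C would require a pH of roughly 8 or above. With 100 mM phosphate starting at 6.5, the culture should stay near neutrality, where half-lives are roughly a day or longer. The uninoculated flask contains no AHL and cannot test this, but a late pH reading would.

Signal could also be left in the pellet or lost during extraction and ionisation. However, this species mainly makes short-chain AHLs that remain largely dissolved, and biomass is steady. Acidified solvent protects the ring, and a progressive tenfold analytical loss is unlikely, particularly if the internal standard response holds.

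The reasonable conclusion is that the bacteria remove or transform their signals in stationary phase faster than they make them, most likely by enzymatic degradation. The data do not identify the enzyme or show that AHLs serve as food. Spiking AHL into live cells, heat-killed cells and spent medium at matched pH would confirm the activity, while recovery after prolonged acidification would distinguish ring opening from acylase cleavage.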